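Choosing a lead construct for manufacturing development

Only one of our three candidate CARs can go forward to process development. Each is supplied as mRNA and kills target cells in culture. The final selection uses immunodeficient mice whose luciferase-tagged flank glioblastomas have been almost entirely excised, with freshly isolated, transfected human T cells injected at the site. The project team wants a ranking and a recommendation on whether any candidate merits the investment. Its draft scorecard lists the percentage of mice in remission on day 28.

A mouse can reach day 28 without tumor by two routes. The CAR may kill the remnant during its few days of expression, or the T cells may clear it over about three weeks without needing the CAR. With unexpanded cells, the second route alone can cure roughly 80–100% of animals. A remission ranking would therefore mostly reflect chance, and could prompt us to fund the weakest construct or abandon all three.

1. **Replace the scorecard's main measure.** Use change in log bioluminescence from the postoperative scan, imaging on days 2, 4, 6 and 8. This interval largely precedes control regression. Everything downstream depends on this choice. List remission as secondary.

2. **Consider about five days of expansion for all products.** This tends to lower background remission to around half and lessens graft-versus-host disease, which can kill responders and distort the ranking.

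3. **Pilot the donors before fixing the analysis window.** Measure CAR persistence, the start of mock regression and the standard deviation σ of the log change. The planning rates rest on few animals and donors in one model. The window also needs confirming for anything other than two doses of expanded cells.

4. **Size the arms for the gap between candidates.** Use about 16(σ/Δ)² + 1 mice each, where Δ is the smallest difference that would alter our choice. This provides 80% power for one comparison at two-sided 5% significance, so allow more if adjusting for several.

5. **Equalize the remnants.** Aim for about 90% removal and apply a preset imaging cutoff before randomizing. Otherwise a construct can win through more thorough surgery.

6. **Run saline, same-donor mock and irrelevant-CAR groups alongside.** A candidate qualifies only by beating both T cell controls early, since an advantage over saline does not establish targeting.

7. **Rank qualifying candidates by their early advantage over mock.** Report confidence intervals for the differences between them. If those leave the order unresolved, tell the team so, and do not break the tie with day-28 cures.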